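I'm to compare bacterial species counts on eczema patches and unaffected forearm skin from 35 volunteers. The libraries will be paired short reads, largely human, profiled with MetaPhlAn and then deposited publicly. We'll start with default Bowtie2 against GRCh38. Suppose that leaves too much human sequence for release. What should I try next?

The obvious move is very-sensitive-local against T2T-CHM13, with the mates aligned separately. But then I'd be tuning a cleanup step on how much unwanted material it removes, when my measurement depends on the faintest signals it leaves. A count gives a barely detected member the same weight as a dominant one, so it can collapse when very little has been taken away.

Here the faint signals are scarce skin bacteria. Accepting short matches could discard their reads, or clear out human reads masquerading as bacteria. I can't tell which in advance, but both push richness down. If patches and healthy skin have different shares of rare species, the filter could change the very contrast I'm after.

Would a simulation reassure me? Not enough. In nasal samples profiled with Sylph, these settings can remove about two-thirds of the species, although simulated viral reads survive and overall composition hardly shifts. For skin and MetaPhlAn that's only a suspicion, so I need to measure it on our own swabs.

I'll keep the input under controlled access and make two T2T-CHM13 versions, one default end-to-end and one very-sensitive-local and unpaired, retaining only pairs in which both mates survive. After profiling them identically, I'll calculate 1 − (sensitive count / default count) for each swab. I'll deposit the sensitive version, report both counts, and claim an eczema effect only if it holds under each filter.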